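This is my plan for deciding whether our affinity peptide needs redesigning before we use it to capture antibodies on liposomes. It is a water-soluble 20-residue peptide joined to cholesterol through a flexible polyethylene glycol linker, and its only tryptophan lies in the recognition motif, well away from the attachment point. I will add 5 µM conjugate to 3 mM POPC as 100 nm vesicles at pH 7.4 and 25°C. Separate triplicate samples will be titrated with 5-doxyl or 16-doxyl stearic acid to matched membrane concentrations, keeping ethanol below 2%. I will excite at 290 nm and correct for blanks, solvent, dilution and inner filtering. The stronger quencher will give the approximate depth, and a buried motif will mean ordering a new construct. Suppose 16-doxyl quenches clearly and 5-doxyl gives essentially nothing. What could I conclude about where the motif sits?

A nitroxide quenches tryptophan at short range, so a loss of fluorescence tells me that the two came close. Turning that into a depth requires knowing where the nitroxide was at the time. My corrections cover absorption, dilution and solvent, and matched membrane concentrations remove unequal loading. With 3 mM lipid, little fatty acid should remain in the water, far too little to quench by random collisions. At one conjugate per 600 lipids, crowding is also a small concern.

The positions of the labels are less secure. The carboxyl group holds carbon 5 fairly near the interface, but carbon 16 carries a somewhat polar group at the end of a flexible chain, which can bend back toward the surface. My tryptophan is mobile too, on its polyethylene glycol tether. The two could meet near the headgroups, particularly if the motif has some affinity for the exposed label, without the peptide ever entering the core.

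Would real burial explain the result better? The labels have broad, overlapping depth distributions, and quenching reaches roughly a nanometre, comparable to their nominal separation. A deep tryptophan should therefore be quenched more by 16-doxyl but still noticeably by 5-doxyl. Deep insertion would also be costly for a water-soluble peptide whose tryptophan is far from the anchor. Yet a tryptophan settled among the headgroups should respond to 5-doxyl as well. The missing response fits neither fixed position comfortably, and simply choosing the stronger quencher could make me replace a motif that spends most of its time in water.

I could conclude that the motif encounters the 16-doxyl label, but I could not assign a depth. I lean toward an exposed motif, with only modest confidence. I will hold the order and compare the vesicle-bound conjugate with unconjugated peptide in buffer, measuring the emission maximum and quenching by acrylamide. Similar spectra and accessibility will mean keeping the construct, and I will redesign only if a clear blue shift comes with protection from acrylamide.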